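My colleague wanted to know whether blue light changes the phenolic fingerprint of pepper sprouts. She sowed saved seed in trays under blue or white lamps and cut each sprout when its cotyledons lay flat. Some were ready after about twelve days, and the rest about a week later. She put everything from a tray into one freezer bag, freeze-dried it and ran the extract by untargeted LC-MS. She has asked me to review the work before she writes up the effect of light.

These fingerprints cannot distinguish changed chemistry from a changed mix of sprouts. Sprouts reaching one stage a week apart can differ in phenolics more than treatments do, and can respond differently. Pooling blurs those responses, and if light shifts the share of late sprouts, it can create an apparent effect. She should repeat the run, weighing and extracting each tray's early and late cohorts separately. She should then fit light, cohort and their interaction, with tray as a random effect, and compare lamps within cohorts. The evidence is limited to salted melon, so this also checks whether pepper behaves similarly.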